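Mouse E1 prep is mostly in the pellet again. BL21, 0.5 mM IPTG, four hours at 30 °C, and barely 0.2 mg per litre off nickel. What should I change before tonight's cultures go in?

Drop the induction temperature to 16 °C and express overnight. E1 is a roughly 118 kDa multidomain protein, and at 30 °C it is probably being made faster than it can fold.

- Grow at 37 °C to an OD600 of about 0.6, then cool the flasks in ice water for 15 to 20 minutes. Have the shaker cold already.
- Induce with 0.1 to 0.2 mM IPTG and leave for 18 to 20 hours.
- Check that the strain is BL21(DE3) if you have a T7 vector. Rosetta 2(DE3) is worth trying later if you see truncations, but don't delay tonight's cultures for it.
- Lyse in 50 mM Tris pH 8, 300 mM NaCl, 10% glycerol, 10 mM imidazole and 0.5 mM TCEP, with protease inhibitors. Sonicate in short bursts on ice, since heating aggregates E1.

Tomorrow, run matched amounts of total lysate, supernatant, pellet and nickel flow-through. If the pellet looks like whole cells, with all the host bands, lysis is incomplete, so add lysozyme and nuclease and use more buffer. If E1 is soluble but flows through, batch bind for an hour with less imidazole. Some will probably stay insoluble even in a good prep, so judge by the soluble yield.

If cold induction doesn't help, try GroEL/ES coexpression or ArcticExpress at about 12 °C. I wouldn't attempt refolding.

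Should purity be the remaining problem, ubiquitin agarose selects for active enzyme. Load with ATP and magnesium and no reducing agent, wash with high salt, and elute with 10 mM DTT at pH 8 to 9.

Freeze single-use aliquots at −80 °C, and confirm activity by E2 charging on a nonreducing gel. Keep your current prep if it passes, because 0.2 mg supplies about 800 reactions of 20 µl at 100 nM.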